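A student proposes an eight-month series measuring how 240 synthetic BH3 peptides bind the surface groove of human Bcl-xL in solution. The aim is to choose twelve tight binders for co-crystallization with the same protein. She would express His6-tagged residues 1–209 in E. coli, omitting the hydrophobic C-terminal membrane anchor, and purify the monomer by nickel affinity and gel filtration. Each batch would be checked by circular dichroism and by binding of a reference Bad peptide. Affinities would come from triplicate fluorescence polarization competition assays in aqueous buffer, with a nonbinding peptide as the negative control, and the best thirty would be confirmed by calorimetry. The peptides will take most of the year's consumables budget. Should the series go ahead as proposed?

With most of the budget at stake, the first thing to examine is whether the shortened protein presents the groove she wants to study. The C-terminal anchor does more than attach Bcl-xL to membranes, since it can also occupy the groove and compete with peptides. Removing it could therefore make affinities tighter than those of the full-length protein. But she is choosing ligands to crystallize with this same soluble construct, so its affinities are the relevant ones. From what I know of Bcl-xL, residues 1–209 contain the whole groove.

The construct also keeps a long flexible loop, which can deamidate and might hinder crystal packing. That loop lies away from the binding site, and I know loop-containing Bcl-xL to be crystallizable, so it gives no strong reason for redesign. The His tag can bind metal and adds a little charge, but is unlikely to reorder binding at a hydrophobic groove. Bcl-xL can form domain-swapped dimers, particularly with heat or certain detergents, yet she isolates monomer, works in aqueous buffer and checks every batch for folding and Bad binding.

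In the assay, the tracer's dye is itself a hydrophobic group that may contribute to binding. The competing peptides all face the same tracer, however, so this should not disturb their order. Sticky or aggregating peptides could distort polarization, but calorimetry uses no label and should expose those among the best thirty. The tightest binders may also bunch at the limit of the competition assay. That would matter if she needed an exact ranking, whereas any peptide at that limit is a good candidate for her purpose.

Finally, tight binding cannot guarantee crystals, but taking twelve candidates forward is a sensible allowance for that. I am fairly confident that the design will deliver the binders she needs, and the series should go ahead as proposed.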